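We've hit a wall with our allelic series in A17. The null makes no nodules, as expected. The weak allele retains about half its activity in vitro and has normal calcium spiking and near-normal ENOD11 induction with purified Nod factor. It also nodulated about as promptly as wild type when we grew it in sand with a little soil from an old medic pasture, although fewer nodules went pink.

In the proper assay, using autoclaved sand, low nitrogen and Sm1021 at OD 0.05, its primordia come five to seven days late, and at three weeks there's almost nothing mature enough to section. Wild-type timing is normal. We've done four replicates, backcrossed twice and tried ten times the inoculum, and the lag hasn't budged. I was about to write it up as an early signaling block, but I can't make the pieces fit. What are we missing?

You're probably missing the rhizobial strain. Sm1021 is a relatively poor partner for A17, whereas the pasture soil likely supplied better-matched rhizobia. Half the normal activity may suffice with a good partner but fall short with 1021, however much you add. Neither normal wild-type timing nor replication with the same strain rules this out. Normal spiking and near-normal ENOD11 point toward infection or primordium development, so hold off on claiming an early signaling block.

Run wild type, the weak allele and the null in your autoclaved sand, with about 15 plants per treatment, scoring at days 4, 7, 10, 14 and 21.

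- Compare Sm1021 with Sinorhizobium medicae WSM419 and S. meliloti WSM1022, all at OD 0.05. If the lag behind wild type shrinks or disappears, it is strain dependent, and you should have nodules to section.
- Include a pasture soil slurry. If only that works, isolate strains from the pink nodules and test them individually.
- Try Sm1021 plus sterilized pasture soil. Rescue here suggests nutrients or buffering, so check calcium and hold the sand near pH 6.5 to 7.

To locate the delay, use lacZ-marked or GFP-marked 1021 and WSM419, and count microcolonies and infection threads at days 4, 7 and 10. Check thread shape too, as it can be abnormal even when primordia appear on time. For now, write only that primordia were delayed with Sm1021.

If nothing removes the lag, harvest at four to five weeks and compare nodules of equal age. Keep scoring pink nodules separately, since their shortage in soil suggests an additional, later requirement for the gene.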